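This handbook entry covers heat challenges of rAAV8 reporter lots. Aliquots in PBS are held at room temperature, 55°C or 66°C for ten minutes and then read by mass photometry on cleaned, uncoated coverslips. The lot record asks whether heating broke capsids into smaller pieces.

1. Plot negative alongside positive masses for every aliquot, because intact capsids leaving glass can bring spurious counts below 2 MDa.
2. Calculate unbinding/(binding + unbinding) in mirrored capsid windows. If low-mass counts of both signs follow it, suspect background.
3. Do not correct by subtraction. Blanks lack capsids, and heating above about 60°C makes capsids stick, suppressing the background seen in unheated controls.
4. Digest genome-sized peaks with nuclease, since heat also releases real DNA.
5. Record fragments only after sedimentation velocity confirms slower species. Unchecked counts remain unassigned.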